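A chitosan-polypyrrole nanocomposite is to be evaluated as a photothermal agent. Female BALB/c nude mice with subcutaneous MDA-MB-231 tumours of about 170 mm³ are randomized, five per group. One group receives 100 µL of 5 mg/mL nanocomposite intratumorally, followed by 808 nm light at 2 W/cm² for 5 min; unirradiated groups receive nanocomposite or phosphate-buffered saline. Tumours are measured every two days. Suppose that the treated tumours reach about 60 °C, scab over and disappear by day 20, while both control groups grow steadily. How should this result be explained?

I start with the heat. Polypyrrole absorbs strongly at 808 nm, and the injection places 0.5 mg of composite in a small tumour, giving a few milligrams per millilitre. Roughly a watt falling on that area for five minutes supplies ample energy, and at 60 °C proteins denature and cells die within seconds.

Could the light have done this alone? There is no laser-only group, and 2 W/cm² will warm tissue through absorption by blood and water. However, these mice are unpigmented, and tissue absorbs weakly at this wavelength. My rough expectation without particles is a rise of several degrees to about ten, reaching the low or mid forties. To ablate tumours in five minutes, light alone would have to hold them near 50 °C or above. It probably contributes some warming, but is unlikely to explain 60 °C and complete regression. A saline-plus-laser group would quantify that share.

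Next I consider what else the injection does. Chitosan is cationic, the preparation might carry residual acid or oxidant, and 100 µL is a large volume for a 170 mm³ tumour, so chemical injury or pressure damage is conceivable. Yet tumours given the same material without light grow steadily, as do those given saline. Heat might enhance some minor toxicity, but no such help is needed at this temperature. Chitosan could also stimulate innate immunity, although that evidently does not control the unirradiated tumours.

I would explain the result as photothermal ablation. The polypyrrole converts near-infrared light into heat, causing coagulative necrosis and vascular destruction, and the dead tumour and overlying skin form a scab that is shed as the site heals. The composite alone has no evident antitumour effect at this dose. Disappearance by day 20 represents a complete local response, with longer follow-up needed to exclude regrowth from the margins.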